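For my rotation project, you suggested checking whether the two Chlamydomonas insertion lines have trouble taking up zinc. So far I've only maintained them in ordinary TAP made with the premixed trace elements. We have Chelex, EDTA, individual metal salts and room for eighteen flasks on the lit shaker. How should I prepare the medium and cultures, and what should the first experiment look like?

Start by comparing the parent and both lines with and without zinc, in triplicate, which fills your eighteen flasks.

1. Soak flasks, preferably polycarbonate, overnight in 10% HCl and rinse with ultrapure water.
2. Make TAP with homemade trace elements, keeping EDTA but omitting zinc. Add 2.5 µM zinc to controls if following Kropat's recipe, which I'd use.
3. Wash cells twice and pregrow them in zinc-free TAP for one or two passages to drain their stores.
4. Inoculate at 100,000 cells/mL and count daily for five days.

A growth defect that zinc corrects would justify measuring uptake directly. If all three grow unchecked without zinc, passage again and Chelex the Tris-acetate and phosphate stocks, never the complete medium.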